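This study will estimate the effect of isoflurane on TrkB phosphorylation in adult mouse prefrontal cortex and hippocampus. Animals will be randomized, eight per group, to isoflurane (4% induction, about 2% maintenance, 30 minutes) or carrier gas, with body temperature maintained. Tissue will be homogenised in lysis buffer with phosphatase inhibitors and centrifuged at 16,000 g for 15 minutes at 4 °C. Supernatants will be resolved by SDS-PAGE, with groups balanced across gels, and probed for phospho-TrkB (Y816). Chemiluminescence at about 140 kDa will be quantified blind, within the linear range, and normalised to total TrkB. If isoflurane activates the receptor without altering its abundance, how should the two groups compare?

Your readout follows the biology fairly directly. Y816 is phosphorylated when TrkB is activated and provides the docking site for PLCγ1, while the band near 140 kDa is the mature, full-length receptor. If activation increases and abundance stays constant, the numerator rises and the denominator does not.

The first thing I would consider is collection, because phosphorylation can change within minutes of waking or death, before the inhibitors reach the tissue. Erasing the difference would take a substantial recovery period, a slow dissection, or anaesthetising the controls long enough to activate their receptors too. Nothing in your plan requires any of those. Kill the treated mice at the end of exposure, use the same rapid physical method for controls, and chill both promptly. You have already dealt with anaesthetic hypothermia, which could otherwise shift phosphorylation by itself.

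The second is whether the spin discards the receptor, since TrkB is a membrane protein. Activated receptor would have to move substantially into the pellet to cancel the increase. An ordinary detergent lysis buffer extracts TrkB well, and you measure phosphorylated and total protein in the same supernatant, so I would not expect this to alter the direction of the result.

You should see a stronger phospho-Y816 band and a higher phospho-TrkB to total TrkB ratio in the isoflurane group, with similar total TrkB in both groups. That applies to prefrontal cortex and hippocampus wherever the receptor is activated, although the size of the increase may differ between them and cannot be predicted from the design. Controls should show some basal signal, so express each region relative to its own control mean. Use the full-length total TrkB band as the denominator, because the truncated form near 95 kDa lacks the kinase domain and Y816.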